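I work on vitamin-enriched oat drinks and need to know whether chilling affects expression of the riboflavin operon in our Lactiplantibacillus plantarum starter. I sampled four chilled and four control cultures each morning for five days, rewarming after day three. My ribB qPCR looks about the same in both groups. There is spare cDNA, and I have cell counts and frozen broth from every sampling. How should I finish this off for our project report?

Use the spare cDNA to measure ribG, ribA and ribH first. Your current result applies only to ribB. Its neighbors could be climbing or dropping, since transcripts can start internally, end early or decay unevenly. More ribB replicates would never reveal that.

Put an amplicon within each gene and check its efficiency. If that is near 100%, calculate ΔCq as target Cq minus mean reference Cq, then subtract chilled from control ΔCq for the log2 fold change. Graph each gene by day with confidence intervals, without averaging genes. Add riboflavin per cell and growth rate, remembering that these may lag behind RNA.

Next, model ΔCq on gene, chilling, day and their interactions, with culture and RNA sample as random effects. Interactions containing both gene and chilling test for disagreement. Verify any unexpected response with another amplicon.

If the genes differ, describe each and say which follow riboflavin. Write that the operon is unaffected only if all four genes' intervals rule out a change large enough to matter.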